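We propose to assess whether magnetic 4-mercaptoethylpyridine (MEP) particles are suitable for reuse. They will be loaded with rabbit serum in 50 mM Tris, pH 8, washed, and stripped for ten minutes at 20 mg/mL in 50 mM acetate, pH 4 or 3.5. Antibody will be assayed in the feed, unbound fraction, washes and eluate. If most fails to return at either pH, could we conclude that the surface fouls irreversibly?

Review: The obvious objection is that the missing antibody never bound, but your assays of the unbound fraction and washes cover that.

My concern is that a dense solid is being stripped with one portion of dilute liquid. Whatever comes off stays beside the surface and can bind again, and the solid, with its trapped wash, may keep the liquid from imposing the intended conditions. Reversible binding can then look permanent.

Your eluent suits a column, where it is constantly replaced. With MEP particles at 20 mg/mL, it can leave over four fifths of the antibody bound. The pH 3.5 arm offers little protection, since extra acidity need not improve release. Both arms could fail, and you would reject particles whose load was recoverable.

Acetate strength and particle concentration can matter more here than going below pH 4. Please add an arm with 0.5 M acetate, pH 4, which can release about three quarters in one step and about nine tenths in two, though with more contaminating protein. Better buffering, a salt effect or both are probably responsible. Results differ between laboratories, so also compare 0.05 to 1 M acetate at your own loading and particle concentration. Express release as eluted antibody divided by feed minus unbound minus wash antibody. Only what resists repeated elution in strong buffer should be considered as possible fouling.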